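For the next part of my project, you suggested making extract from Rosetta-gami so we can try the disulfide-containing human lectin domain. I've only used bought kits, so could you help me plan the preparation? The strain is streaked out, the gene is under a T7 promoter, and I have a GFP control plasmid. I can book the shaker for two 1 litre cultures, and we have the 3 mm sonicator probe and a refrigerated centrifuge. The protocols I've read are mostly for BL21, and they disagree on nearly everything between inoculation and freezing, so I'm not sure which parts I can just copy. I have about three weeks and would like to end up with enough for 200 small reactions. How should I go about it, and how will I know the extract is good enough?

Copy BL21 handling, but allow for slower growth. Check that your strain is DE3; otherwise, add T7 polymerase to reactions. One litre should comfortably supply 200 reactions of 15 µl, so keep the second for a repeat.

In week one, grow in 2xYTPG with chloramphenicol at 37°C, add 1 mM IPTG at OD600 0.5, and harvest while still exponential, around 1.5 to 2. Wash three times in cold, DTT-free S30 buffer and resuspend at 1 ml/g. Sonicate 1.4 ml portions in ice water, in 10 second pulses, comparing 400, 700 and 1,000 J. Spin at 12,000 g for 10 minutes, give half of each an hour-long 37°C runoff, respin, and flash freeze for −80°C storage. Choose energy and runoff together, since runoff can partly rescue over-sonicated extract yet may lower yield at optimal energy.

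In week two, titrate magnesium (4 to 16 mM), aiming for 200 µg/ml GFP. Then try the lectin in all six extracts, since GFP can rank them differently. Run it at 25°C with 4 mM oxidised and 1 mM reduced glutathione, adding DsbC if insoluble. Soluble lectin that binds its sugar is the real pass mark.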